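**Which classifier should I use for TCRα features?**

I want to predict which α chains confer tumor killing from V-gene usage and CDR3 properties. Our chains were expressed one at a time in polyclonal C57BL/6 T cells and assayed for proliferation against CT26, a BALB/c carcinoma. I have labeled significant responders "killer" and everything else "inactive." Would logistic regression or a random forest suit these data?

The usual shortcut treats tumor-induced proliferation as a label for killing, but T cells can kill without measurably expanding. Perhaps half your true killers are labeled inactive, and either model would learn that error.

Rebuild the labels first. Assay every chain in parallel against arrested CT26 and arrested BALB/c splenocytes, which share its H-2d haplotype and include professional antigen-presenting cells. Score each assay independently against syngeneic and unstimulated backgrounds and against untransduced and vector-only responses, using Tukey-corrected ANOVA.

Send the union of the two hit lists for cytotoxicity testing, since each stimulator can catch chains the other misses. After 24 hours at 2:1 with untreated fluorescent CT26, compute propidium iodide-positive targets over total targets. Assign "killer" only when death significantly exceeds that with control T cells and a syngeneic tumor such as MC38 is spared.

Mark chains never tested for killing as unknown, and assay a sample of them. The one-half figure has limited backing, but counting your splenocyte-only hits that kill will expose errors in your original labels. Then start with regularized logistic regression.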